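A cell biologist naturally assumes that one vial of antimycin A, a respiration inhibitor, is as good as another. Yet one lot can stop heart-derived cells dividing while others hardly slow them, for reasons nobody knows. All raise the same oxidative stress marker, so that check gives no warning.

The general point is that a name on a label leaves some activities unspecified, and a routine check reveals only those it happens to measure. Now take a vascular problem.

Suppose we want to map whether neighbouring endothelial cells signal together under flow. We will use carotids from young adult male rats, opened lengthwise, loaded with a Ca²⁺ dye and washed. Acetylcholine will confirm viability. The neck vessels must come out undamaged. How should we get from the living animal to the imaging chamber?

You might reach for a pentobarbital overdose, since it spares the neck. But then you too have treated your cells with a product chosen by generic name. The euthanasia solution is your antimycin, and acetylcholine is your reassuring stress marker.

The analogy can't tell you what happens next, so I will. After Pentoject, almost no cells respond to flow, despite washing, although most still respond to acetylcholine. After the same dose of Euthatal, essentially all respond to flow. Excipients may be responsible, but that is unproven. With the wrong bottle, your map would show a few isolated cells, and you would conclude that neighbours don't cooperate.

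Unlike the cell biologist, you can simply leave the drug out. Use a rising concentration of CO₂ at the approved fill rate, and confirm death by femoral exsanguination. If you must use a barbiturate, first compare that exact product with CO₂ in a few rats. Apply flow at 2–2.5 dyn/cm² without agonist, and start mapping only if nearly all cells respond.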